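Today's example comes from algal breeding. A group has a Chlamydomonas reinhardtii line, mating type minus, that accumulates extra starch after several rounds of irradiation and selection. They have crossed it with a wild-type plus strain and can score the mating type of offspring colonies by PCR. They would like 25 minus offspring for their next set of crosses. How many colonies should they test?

Most of you would test fifty, chosen at random. But colonies come only from surviving meiotic products. Irradiation can leave rearrangements and harmful mutations, and if these are linked to mating type, one type may become scarce before you pick anything. So first type 50–100 unselected offspring from this very cross, and call the minus fraction p. Then expect to test 25/p, adding a margin for chance. If p were a quarter, you would need a hundred on average. Don't estimate it from the starchiest colonies, whose proportions may differ from the whole population's.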